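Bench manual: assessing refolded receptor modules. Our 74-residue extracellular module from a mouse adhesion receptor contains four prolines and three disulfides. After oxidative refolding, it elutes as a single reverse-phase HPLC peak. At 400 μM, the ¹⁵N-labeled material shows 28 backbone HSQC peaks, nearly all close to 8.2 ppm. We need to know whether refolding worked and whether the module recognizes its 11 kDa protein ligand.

The usual response is to screen new redox buffers, but that could waste a successful preparation. Folded modules that stick together lose their dispersed signals, and reverse-phase solvents conceal the association.

1. Calculate the target, 74 − 4 − 1 = 69 peaks. Seeing only 28 leaves most of the module unaccounted for.
2. Above all, try to separate the molecules. Record at 20 μM with 0, 2, 5 and 10 mM CHAPS, keeping pH and temperature fixed so the spectra are comparable. Allow long runs and lower the contours, since signal will be scarce.
3. Choose the least detergent giving nearly 69 peaks. Recovered dispersion supports folding, although it cannot prove native disulfide pairing. Revisit refolding if a nearly complete, sharp set remains clustered.
4. Check size by gel filtration, because this recipe has little validation.
5. Observe ¹⁵N-labeled ligand with a slight excess of unlabeled module and no CHAPS, since detergent may mask binding. Fading peaks matter as much as moving ones.
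6. Run a nonbinding module too, and compare affinities of receptor fragments with and without ours, because aggregates can bind nonspecifically.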